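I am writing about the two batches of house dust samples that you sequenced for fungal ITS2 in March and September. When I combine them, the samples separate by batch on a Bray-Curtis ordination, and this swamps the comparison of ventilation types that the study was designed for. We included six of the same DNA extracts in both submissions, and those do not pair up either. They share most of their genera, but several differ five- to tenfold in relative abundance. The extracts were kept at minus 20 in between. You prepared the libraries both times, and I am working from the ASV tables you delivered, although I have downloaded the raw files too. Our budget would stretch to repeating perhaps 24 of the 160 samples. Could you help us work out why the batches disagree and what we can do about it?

The six repeated extracts point to a technical difference in our processing or library preparation, as six months at minus 20 is unlikely to do this. Please hold off on repeats, because reanalysis may be enough.

I would check these causes in order:

- The processing may have differed. Inconsistent trimming splits identical sequences into separate ASVs, while differences in read quality can selectively remove genera with long ITS2 regions, and possibly those whose reads deteriorate midway. We should reprocess both batches with identical primer removal and no fixed truncation, learning errors separately for each run. If poor tails are costing reads at filtering or merging, we should add sliding-window quality trimming to both before filtering, checking that long amplicons still merge. If the six pairs agree then, or with forward reads alone, no resequencing is needed.
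- Cleanup or sequencing may have favored different fragment lengths. Plotting each shared ASV's log March-to-September ratio against its length would reveal this, and a consistent trend may be correctable.
- The PCR may have differed in polymerase, primer lot or cycle number. Shifts that follow GC content or taxonomic group would suggest this, and we should compare the preparation records and blanks at our end.

Please send me the six extract IDs and each sample's ventilation type and collection date. If every ventilation type occurs in both batches, your comparison is probably recoverable. Include batch in the PERMANOVA, restrict permutations within batches, and check that the effect points the same way in each. Aitchison distance is also worth using, since multiplicative biases are easier to adjust for on a log-ratio scale.

If ventilation largely follows batch, statistical correction could erase the effect you want. Should reprocessing fail, I would then prepare 12 extracts from each batch together, spanning the ventilation types and including the six shared ones. These would let us estimate corrections for common taxa, although rare ones would remain uncertain. Resequencing the old libraries would preserve any PCR bias.

If the dust was also collected in different seasons, some real separation may remain even once the six pairs agree.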